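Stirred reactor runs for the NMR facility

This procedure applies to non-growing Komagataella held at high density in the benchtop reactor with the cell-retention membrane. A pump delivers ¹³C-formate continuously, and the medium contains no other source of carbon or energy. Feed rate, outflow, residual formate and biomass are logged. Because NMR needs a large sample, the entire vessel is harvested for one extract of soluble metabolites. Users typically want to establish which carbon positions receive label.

1. End the run at about 24 hours. Pumping for days can weaken the signal, probably because cells starve on formate and replenish soluble pools from unlabelled biomass.
2. Calculate uptake every 5 to 12 hours as formate supplied minus formate washed out or accumulated, divided by time and biomass. A running pump does not prove consumption.
3. Harvest sooner if uptake falls sharply, since label loss may follow.
4. When establishing a strain, add a separate 72-hour run to measure the decline. Evidence for the timing is slight, and preculture may shift it.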